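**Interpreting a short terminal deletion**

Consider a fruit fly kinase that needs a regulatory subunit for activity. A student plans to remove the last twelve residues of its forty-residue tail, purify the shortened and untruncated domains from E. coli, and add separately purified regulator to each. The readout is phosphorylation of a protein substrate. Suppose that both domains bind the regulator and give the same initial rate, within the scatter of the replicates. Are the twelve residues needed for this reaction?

They are dispensable in this assay, and mixing the purified proteins is enough to show it.

The way a complex was assembled becomes a concern when a truncation keeps its catalytic residues but gives no activity. The known example is the catalytic domain of the bacterial enzyme ExoS, made in E. coli. Without its whole tail, it binds its partner 14-3-3β yet is inactive after mixing, although it is active when the two are made in the same cell. An inactive truncation should therefore be co-expressed with its partner before the missing region is called essential.

Here the shortened kinase works as well as its parent after mixing. There is no negative result for co-expression to overturn, so complete the ordinary comparison.

1. Measure the concentration of each kinase preparation, and use equal molar amounts in the reactions.
2. Add the same excess of regulator to each, with the same buffer, temperature and incubation time.
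3. Include each kinase without regulator, to confirm that activity depends on the partner, and regulator without kinase, to measure background.
4. Start the reactions with identical amounts of ATP and substrate, and take samples while product is still accumulating linearly.
5. Subtract the background, fit the initial slopes, and divide each slope by the kinase concentration.
6. Divide the value for the shortened domain by that for the untruncated domain, and report the ratio with its uncertainty across replicates.

Word the conclusion to fit the construct and the measurement. It covers the twelve residues removed, since the rest of the tail is still present. It also applies to the reaction in vitro, because residues that are unnecessary in a tube can matter in a cell.

Given matching rates, the student should report that the last twelve residues are not required to phosphorylate this substrate, and continue preparing the complex by mixing.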